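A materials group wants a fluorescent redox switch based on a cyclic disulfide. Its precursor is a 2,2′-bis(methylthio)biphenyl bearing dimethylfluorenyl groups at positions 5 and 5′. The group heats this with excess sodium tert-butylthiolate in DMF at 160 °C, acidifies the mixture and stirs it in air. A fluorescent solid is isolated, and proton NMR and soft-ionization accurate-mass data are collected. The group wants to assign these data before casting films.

The switch needs two sulfurs, but this treatment can eject one and produce mainly a dibenzothiophene, plausibly because a new aromatic ring forms. Evidence across substrates is lacking, so test that leading candidate directly.

Proton splittings arise from neighboring hydrogens, whose arrangement is the same with a bridge of one sulfur or two. Neither bridge carries SH or SMe. An apparently perfect disulfide pattern can therefore belong to a compound with no disulfide to switch.

Mass depends on every atom, so read it first. Subtract the product's neutral mass from the precursor's. Losing C₂H₄ gives 28.031 for the dithiol, losing C₂H₆ gives 30.047 for the disulfide, and losing C₂H₆S gives 62.019 for the dibenzothiophene. Use sulfur analysis if the loss might have occurred in the ion source.

Chemical shifts depend on shape. A single sulfur holds the rings coplanar, deshielding the weakly coupled protons beside the biaryl bond to roughly δ 8.5 in CDCl₃. Judged against similarly substituted compounds, that signal is an early warning of closure.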